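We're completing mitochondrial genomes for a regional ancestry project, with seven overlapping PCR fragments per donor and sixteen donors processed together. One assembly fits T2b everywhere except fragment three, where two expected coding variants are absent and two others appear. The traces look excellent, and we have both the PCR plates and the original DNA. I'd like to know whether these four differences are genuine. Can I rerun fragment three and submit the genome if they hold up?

A matching rerun would leave six fragments unverified. This pattern suggests a sample swap, and although the outlier is usually the intruder, it could be your donor's only contribution.

Set the plates aside. Using the original DNA, amplify and sequence all of fragment three, overlaps included, and at least one fragment carrying diagnostic T2b markers. Classify them separately. If both are T2b, replace fragment three entirely. If three holds and the other changes, redo the genome. Accept private variants only when both reproduce within one lineage. Persistent conflict suggests contamination or nuclear copies.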